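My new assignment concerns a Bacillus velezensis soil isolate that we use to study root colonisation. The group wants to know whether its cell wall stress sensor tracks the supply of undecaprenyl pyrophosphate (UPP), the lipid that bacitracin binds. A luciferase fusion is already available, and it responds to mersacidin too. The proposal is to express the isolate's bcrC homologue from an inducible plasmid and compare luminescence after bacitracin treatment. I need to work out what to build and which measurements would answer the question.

The plasmid alone could leave me with a convincing graph and no answer. In B. subtilis, inducing an additional bcrC removes over half the reporter's response to high bacitracin doses without harming growth or viability. However, the response to lipid II-binding drugs drops too, and bacitracin's half-maximal dose, the EC50, is unchanged. Removing bcrC is more informative there: the EC50 falls about two orders of magnitude, while responses to lipid II binders show no detectable change.

Even in that species, different labs report different outcomes. I must find out directly how my isolate behaves.

My first construct should be a deletion of the main UPP phosphatase, provided the cells can live without it. B. subtilis has a backup enzyme, so I will look for one here and test viability.

Next come full dose series in exponentially growing mutant and parent, in triplicate and starting from no drug. Mersacidin gets its own series, since it reaches the same sensor through lipid II. I can begin by averaging light per optical density at 25, 30 and 35 minutes after addition.

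I will normalise each strain to a 0 to 100% range, fit variable-slope curves on log dose, and test the EC50 difference by an extra sum-of-squares F test. I also need raw plots, or normalisation will hide any dimming. If this sensor drives its own expression, I will retest a shift with the sensor under an unrelated promoter.

The plasmid gets one trial, with both drugs, beside an empty-vector strain on the same plate and with the same inducer dose. A raised bacitracin EC50 with an intact mersacidin response would make it usable. Anything else sends me back to the deletion.

None of this quantifies UPP, so my claim will concern dependence only. I will order the deletion primers today and make a bacitracin-specific shift my criterion.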